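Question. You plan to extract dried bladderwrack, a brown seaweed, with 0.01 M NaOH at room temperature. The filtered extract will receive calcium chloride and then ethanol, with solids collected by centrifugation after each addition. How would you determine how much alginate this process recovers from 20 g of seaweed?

Model answer. The separation collects anything that becomes insoluble, and such totals overstate any single ingredient. Similarly, a viral structural protein can pellet abundantly without forming particles, probably riding on membrane scraps. Here, weighing could credit other solids to alginate and flatter a poor process.

In sugar kelp, mild extraction can give calcium pellets richer in fucose than in mannuronic acid, overstating alginate possibly tenfold or more. For bladderwrack this is a suspicion, which sugar analysis would settle.

I would dry, weigh and hydrolyse both precipitates, because alginate can slip past calcium, then measure fucose, mannuronic acid and guluronic acid chromatographically. Each precipitate's alginate is its mass times the summed uronic acid fractions times 0.907, corrected for recovery of a known alginate.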